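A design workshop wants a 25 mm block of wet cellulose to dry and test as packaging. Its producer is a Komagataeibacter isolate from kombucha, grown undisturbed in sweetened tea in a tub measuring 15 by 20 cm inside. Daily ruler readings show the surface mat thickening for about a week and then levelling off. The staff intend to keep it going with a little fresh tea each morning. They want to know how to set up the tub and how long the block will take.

The setup follows from where thickness comes from. Cellulose forms mainly at the top of the mat, where there is oxygen, so a thickening mat separates its active cells from their food. Feeding from above restores the supply.

However, a floating mat grows heavier, and even 1 mm of added liquid can push it under. The bacteria then start another at the new surface. Repeated feeding therefore builds a pile of loose sheets, whose total height can be mistaken for the thickness of a block.

It follows that the first mat must be held in place, and by something it can grow into. Mesh openings near 0.2 mm leave it resting unattached. Openings of 2 mm embed it so firmly that more is lost at harvest. Openings near 1 mm give both grip and easy release. This leads to six steps.

1. Hang woven stainless steel mesh with 1 mm openings from the rim, rigid and level, leaving room above for the block.
2. Add inoculated tea until the meniscus sits at the mesh, and let the first mat form within it.
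3. Feed about 1 mm daily from above without moving the mesh. Since 1 mm is 0.1 cm, the volume in millilitres is 0.1 times the area in square centimetres, which here gives 30 mL.
4. Measure thickness daily. At slightly under 1 mm a day, provisionally allow a month of feeding.
5. If liquid gaps appear between layers, check attachment first, then reduce the feed if pooling persists.
6. Peel, wash and cut the block vertically. Bonded layers are normal, but sliding sheets mean failure.

These are approximate values for one K. xylinus strain in Hestrin-Schramm medium near 28 °C. For a tea isolate, try apertures and feeds on either side, scoring attachment, layer separation and cellulose left on the mesh.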